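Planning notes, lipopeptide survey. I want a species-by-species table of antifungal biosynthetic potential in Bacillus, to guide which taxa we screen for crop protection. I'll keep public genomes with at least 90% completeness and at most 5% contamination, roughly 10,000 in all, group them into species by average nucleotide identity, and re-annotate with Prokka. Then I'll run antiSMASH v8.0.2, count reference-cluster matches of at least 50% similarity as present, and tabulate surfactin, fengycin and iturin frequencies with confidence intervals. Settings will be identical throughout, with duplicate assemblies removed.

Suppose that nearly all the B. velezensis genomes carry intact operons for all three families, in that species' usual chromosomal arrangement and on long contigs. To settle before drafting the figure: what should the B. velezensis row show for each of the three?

Your quality filters could admit assemblies broken within the repetitive synthetase genes, but intact operons on long contigs remove that concern here. Deduplication, species grouping and Prokka should not lose genes this large either.

The step that does more than intended is antiSMASH's region building, which extends each cluster into its flanks and merges those that overlap. In B. velezensis, the fengycin and iturin-family operons lie close enough that they normally become one region, while surfactin sits far away. Could merging push a match below 50%? That is unlikely, because KnownClusterBlast similarity reflects the fraction of reference genes with hits, so extra genes in your region do not dilute it.

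Merging does matter when you collect the results. The overview reports only one most similar known cluster per region, and here that will usually be fengycin. The iturin match remains further down the detailed list. Because the arrangement is conserved, counting overview hits would lose iturin across most of the species, with a deceptively tight confidence interval.

The row should show close to 100% for all three families. A top-hit tally would instead probably show surfactin near 100%, fengycin high and iturin falsely low, perhaps near zero. Before drafting, extract all KnownClusterBlast hits per region and count iturin, bacillomycin and mycosubtilin matches as one family. Confirm that the hits cover the core synthetases, and check that your parser recovers all three from FZB42, which carries surfactin, fengycin and bacillomycin D.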